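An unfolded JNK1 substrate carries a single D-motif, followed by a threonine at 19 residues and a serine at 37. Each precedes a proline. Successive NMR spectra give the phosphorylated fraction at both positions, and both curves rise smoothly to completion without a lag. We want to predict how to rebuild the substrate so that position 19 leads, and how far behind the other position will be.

Each independent site fills as p(t) = 1 − exp(−kt). Write k approximately as a product of acceptor, flank and position factors. About 13 to 43 residues downstream, position factors nearly cancel in r = k_fast/k_slow, so respacing achieves little, although upstream placement strongly suppresses reaction. Matching flanks cancels their factors too, leaving serine's advantage over threonine. Therefore match the flanks and put serine at 19 and threonine at 37. At 90% early occupancy, exp(−k_fast t) = 0.1, so late occupancy is 1 − 0.1^(1/r). Evidence is narrow and mixed between labs, so measure both arrangements.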